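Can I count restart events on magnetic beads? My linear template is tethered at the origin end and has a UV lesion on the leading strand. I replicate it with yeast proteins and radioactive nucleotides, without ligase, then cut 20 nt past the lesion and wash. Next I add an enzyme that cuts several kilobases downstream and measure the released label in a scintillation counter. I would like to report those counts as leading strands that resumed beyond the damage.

Not yet. Lagging-strand daughters can resist your first cut, and their downstream duplex is then released by your second, so they get counted too.

Stagger sites for three enzymes from about 20 to 85 nt, which re-priming gaps can outspan. Digest with one, two or all three, recover the full-length survivors, and run native then denaturing gels. Use the shortest window leaving stalled and restart strands without Okazaki fragments. That check matters because the distances come from one qualitatively tested system. Report a lower bound, since shorter gaps get cut.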